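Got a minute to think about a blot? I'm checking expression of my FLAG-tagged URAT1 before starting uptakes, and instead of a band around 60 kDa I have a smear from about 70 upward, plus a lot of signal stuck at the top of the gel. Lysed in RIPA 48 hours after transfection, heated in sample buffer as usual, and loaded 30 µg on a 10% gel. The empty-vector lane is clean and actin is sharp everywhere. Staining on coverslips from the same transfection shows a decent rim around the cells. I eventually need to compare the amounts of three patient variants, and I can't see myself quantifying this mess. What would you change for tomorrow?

I'd stop heating the samples. Multipass membrane proteins such as URAT1 often aggregate when boiled, which would explain the signal at the top while actin stays sharp. Glycosylation probably accounts for some of the smear too.

For tomorrow:

1. Use fresh or never-heated lysate, since aggregates rarely dissolve again. Keep it cold with protease inhibitors and clear it at about 15,000 g for 15 minutes.
2. Add sample buffer to a final 2% SDS and 50 to 100 mM DTT. Compare 30 minutes at room temperature, 20 minutes at 37 °C and your usual heating.
3. Load 10 to 15 µg, as overloading worsens smearing.
4. Digest another aliquot with PNGase F, replacing the kit's boiling step with denaturation at 37 °C. Include the NP-40, because SDS inhibits the enzyme.

If skipping the boil clears the top, it was aggregation. If the remaining broad band collapses to around 60 kDa or a little below with PNGase F, that was glycosylation. Should material still stick, try 4 to 6 M urea in the sample buffer at room temperature.

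For the variants, quantify the deglycosylated band within the linear range across three independent transfections. Keep undigested lanes alongside to reveal maturation defects, and use surface biotinylation if you need to relate uptake to the amount at the membrane.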